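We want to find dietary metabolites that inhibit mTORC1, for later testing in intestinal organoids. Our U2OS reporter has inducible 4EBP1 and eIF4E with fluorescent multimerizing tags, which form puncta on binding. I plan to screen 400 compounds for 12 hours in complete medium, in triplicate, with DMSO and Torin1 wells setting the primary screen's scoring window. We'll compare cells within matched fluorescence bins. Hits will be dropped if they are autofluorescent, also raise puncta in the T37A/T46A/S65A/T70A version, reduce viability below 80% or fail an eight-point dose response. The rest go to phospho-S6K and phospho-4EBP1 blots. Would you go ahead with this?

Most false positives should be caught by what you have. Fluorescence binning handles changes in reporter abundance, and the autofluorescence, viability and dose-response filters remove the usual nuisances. The alanine mutant needs a closer look, because its rejections are final. Has it been shown to ignore the very thing you are screening for? It lacks the four major sites, but 4EBP1 has other serines and threonines, and your plan never challenges it with a known inhibitor.

That is only grounds for a check. It took experiments, so far few in number, to find that this mutant can still gain puncta under Torin1, perhaps through those remaining sites. Not every laboratory sees the same behavior, but if your line does, the counterscreen could remove your best inhibitors.

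Run one plate first, with wild-type and mutant cells given DMSO or 50 nM Torin1 for twelve hours and scored in matched fluorescence bins. If only the wild type rises, proceed as planned. If the mutant rises too, screen without that filter, keep compounds that score in both lines as candidates, and let endogenous phospho-S6K and phospho-4EBP1 decide which inhibit mTORC1.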